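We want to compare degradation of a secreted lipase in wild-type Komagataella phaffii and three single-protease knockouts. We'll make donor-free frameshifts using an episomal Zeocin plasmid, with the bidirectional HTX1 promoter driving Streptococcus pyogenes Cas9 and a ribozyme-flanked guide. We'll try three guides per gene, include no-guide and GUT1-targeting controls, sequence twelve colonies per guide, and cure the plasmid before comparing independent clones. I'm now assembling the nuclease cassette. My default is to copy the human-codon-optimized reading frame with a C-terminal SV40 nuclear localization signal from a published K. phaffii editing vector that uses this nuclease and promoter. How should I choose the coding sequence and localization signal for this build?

My first question is whether a human-optimized frame is a handicap in K. phaffii. Recoding for the host might raise expression, but I only need enough Cas9 to cut one locus, and more could mean greater toxicity and fewer transformants. The published vector already pairs this frame with the same nuclease, promoter and host. That is more relevant evidence than a codon score, and recoding would replace it with an untested transcript.

Next I consider nuclear entry. The SV40 signal uses conserved import machinery, and this C-terminal fusion is the one that vector uses for editing. Changing the guide doesn't change how the protein is imported, so I see no reason for a second signal or a native one.

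Could my build differ in a way that matters? HTX1 drives both Cas9 and the guide, but the ribozymes release the guide from its own transcript, leaving the Cas9 frame unaffected. Donor-free frameshifts rely on end joining, which is efficient in a wild-type background. Individual guides may fail, but three per gene and twelve colonies each give reasonable coverage. The GUT1 control will help separate a faulty cassette from poor guides, while the no-guide control provides a baseline for colony recovery.

Then I ask whether the cassette could bias the lipase comparison. Continued Cas9 expression or Zeocin exposure could stress the knockouts relative to wild type and alter secretion or lysis, but the plasmid will be cured first. Stray mutations would persist, although agreement between independent clones makes them an unlikely explanation. Cutting efficiency may differ among the three genes, but with sequenced frameshifts that affects how many clones I recover, and not what I measure in them.

None of this gives me a reason to redesign. I would copy the human-codon-optimized reading frame and its C-terminal SV40 signal exactly as published, including the linker, and go ahead with the build as planned.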